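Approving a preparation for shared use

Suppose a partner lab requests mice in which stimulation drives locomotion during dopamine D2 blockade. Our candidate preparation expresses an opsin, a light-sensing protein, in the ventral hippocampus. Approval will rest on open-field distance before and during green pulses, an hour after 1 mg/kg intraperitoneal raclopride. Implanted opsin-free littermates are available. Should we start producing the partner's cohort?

The customary test drugs only opsin mice, which can pass an ineffective preparation. Under these conditions, opsin-free mice also move more during illumination, although undrugged ones do not.

1. Give both groups raclopride and saline, counterbalanced, with matched light, so that controls reveal the nonspecific rise.
2. Calculate light-on minus baseline distance per minute, because suppressed baselines distort percentages.
3. Subtract the drugged controls' mean change from the drugged opsin group's to estimate the opsin's contribution.
4. Start production only if that difference's confidence interval is entirely positive.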